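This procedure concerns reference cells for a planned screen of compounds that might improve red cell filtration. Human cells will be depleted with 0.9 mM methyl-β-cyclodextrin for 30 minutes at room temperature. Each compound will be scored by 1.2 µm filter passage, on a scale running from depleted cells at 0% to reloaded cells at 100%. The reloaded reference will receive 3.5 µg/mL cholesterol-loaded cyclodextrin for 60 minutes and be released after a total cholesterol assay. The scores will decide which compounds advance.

The 100% reference is being released on cholesterol content, although its job is to define normal filtration. With this regimen, content returns fully while the cholesterol-enriched rim domains stay missing and passage stays about as poor as after depletion. The two ends of the proposed scale would nearly coincide, so noise or a trivial improvement could earn a compound an enormous score.

1. Start each run with fresh blood. About two weeks of refrigeration in EDTA tubes lowers both domain numbers and filterability, which would shift the baseline.

2. Prepare untreated, depleted and reloaded aliquots from one donation, together with an aliquot given a cyclodextrin–cholesterol mixture that leaves content unchanged. The last reveals harm from the procedure itself.

3. Measure both cholesterol per cell and filter passage in all four before scoring any compound. This is the essential step, because the cholesterol assay establishes only how much was removed and replaced.

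4. Halt the run if the mixture control filters poorly. Examine the reagent and handling, since a fault there could affect every test sample.

5. Release reloaded cells as a recovered reference only if both measurements match untreated cells, within limits set beforehand from replicate variation. Expect the proposed preparation to fail on passage, and log it as having regained content only.

6. If a reloaded reference is still wanted, begin by varying the add-back dose or duration, which may or may not restore function. Follow the domains alongside filtration by labeling suspended live cells with 0.55 µM mCherry-D4 for 25 minutes at 20 °C. Wash, allow four minutes each for attachment and spreading on poly-L-lysine, and count rim and central domains separately, since a pooled count can hide a loss at the rim.

7. Anchor the screen to untreated cells, because they show the passage that a full recovery must reach. Calculate each score from passage as 100 × (compound − depleted)/(untreated − depleted), and choose the compounds to advance on that scale.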